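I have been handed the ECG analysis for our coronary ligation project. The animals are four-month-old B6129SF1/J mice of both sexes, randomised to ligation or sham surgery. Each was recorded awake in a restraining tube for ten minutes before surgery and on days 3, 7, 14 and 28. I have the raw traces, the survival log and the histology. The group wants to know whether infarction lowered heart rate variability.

My first question is whether these animals had any variability to lose. The comparison can fail in restrained C57BL/6 mice, whose hearts already beat so fast and evenly that even a large infarct barely moves the readouts. But B6129SF1/J is a C57BL/6 × 129 F1 hybrid. Such hybrids start about three to four times higher and can fall by roughly 60–80%. This is the background I would have ordered, so the ordinary comparison with shams is appropriate.

1. I will code the files so that I am blind to surgical group.

2. I will detect R peaks, inspect the detections, and remove movement artefacts and ectopic beats by the same rules throughout.

3. For each recording, I will calculate mean RR and SDRR, the standard deviation of the RR intervals. For RMSSD, I will square the successive differences, average them and take the square root, never taking a difference across an excluded beat.

4. I will tabulate the presurgical values. Findings differ between laboratories, so this routine table is also my check on how much variability our own mice showed in our tubes.

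5. I will confirm the infarcts from the histology and report deaths by group and sex. Losing about half of the ligated hybrids would be unsurprising.

6. I will fit a mixed model to each readout, with group, day, their interaction and sex as fixed effects and mouse as a random effect. If the residuals are skewed, I will use logarithms.

7. I will report the differences from sham with confidence intervals. Heart rate will go alongside them, although a steady rate would not establish steady autonomic tone.

Nothing here calls for a different strain or another cohort. I can start coding the files today.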